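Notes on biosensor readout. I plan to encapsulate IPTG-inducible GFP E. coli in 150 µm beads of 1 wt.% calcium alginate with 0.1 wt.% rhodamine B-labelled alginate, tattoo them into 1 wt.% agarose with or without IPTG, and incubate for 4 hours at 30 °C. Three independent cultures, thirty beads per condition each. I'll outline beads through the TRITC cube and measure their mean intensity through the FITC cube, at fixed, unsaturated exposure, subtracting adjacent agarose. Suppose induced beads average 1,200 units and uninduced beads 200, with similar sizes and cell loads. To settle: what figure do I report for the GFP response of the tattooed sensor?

The FITC cube excites with blue light and collects green emission, which suits GFP. Rhodamine B absorbs most strongly near 555 nm and emits near 580 nm, so it is seen mainly through the TRITC cube. Subtracting adjacent agarose removes the gel background and camera offset, leaving GFP, cell autofluorescence and any green-channel signal from the bead itself.

Could rhodamine bleed-through account for the response? Blue light excites it only weakly, and a standard FITC bandpass filter rejects most of its emission. More decisively, both sets of beads carry the same amount of label, are similar in size and are imaged at the same exposure, and IPTG does not make rhodamine brighter. Whatever leaks through adds equally to both means and cancels in their difference. It can be no more than the 200 units in the uninduced beads, a figure that also includes autofluorescence and leaky GFP expression. With the detector unsaturated, that baseline cannot hide the increase either.

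The response is therefore 1,200 − 200 = 1,000 units, attributable to induced GFP. The ratio is 1,200/200 = 6, which describes the brightness of the whole bead. Any shared background pulls that ratio towards one, so the fold change in GFP itself would be at least as large.

For the uncertainty, I will average the thirty beads per condition within each culture, take the induced minus uninduced difference for each culture, and give the mean and standard deviation of those three differences. The sample size is three, since beads from one culture are not independent biological replicates.

The figure to report is an IPTG-induced increase of 1,000 arbitrary units in background-subtracted green fluorescence, making the beads six times as bright as uninduced controls after 4 hours at 30 °C.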